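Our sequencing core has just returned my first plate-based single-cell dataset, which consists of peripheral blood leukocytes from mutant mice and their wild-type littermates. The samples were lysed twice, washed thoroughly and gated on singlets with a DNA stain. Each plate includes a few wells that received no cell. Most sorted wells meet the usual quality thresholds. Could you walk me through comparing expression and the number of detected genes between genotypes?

Before comparing genotypes, find out how much of each library is haemoglobin RNA. Red cells and reticulocytes are small and have no nucleus, so those that survive preparation can slip into a well with a leukocyte. Ordinary thresholds miss this because the leukocyte provides plenty of genes. Be prepared for something like 40% of good wells to contain globin, with a few containing a great deal.

1. Convert counts to normalised counts per million (CPM). In every well, add the log(CPM + 1) values for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, then divide by four. Note globin's share of total counts as well.
2. Make histograms of this score and of the individual genes. Separate peaks in which all four rise together point to co-sorted cells. An even background that also appears in your no-cell wells points to ambient RNA.
3. Set tier boundaries at the low points between your peaks. Borrowed cutoffs are unreliable because depth and scaling move them. If the distribution is smooth, work with the continuous score.
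4. Keep every well that is clearly a leukocyte and has enough reads outside the globin genes. Globin does not by itself make the cell erythroid, and deleting all positives could sacrifice much of your experiment.
5. Include tier with genotype in both the expression model and the detected-gene model, treating mice as the replicates. This is the central step, because globin takes reads from other transcripts and uneven carryover could resemble a mutant phenotype.
6. Cross-tabulate tier against mouse, plate and genotype. Confirm that clusters do not simply track tier, and that your main findings hold among wells without globin.

The evidence on frequency and on how much adjustment helps is thin, so rely on your own tallies and compare fits with and without tier. Treat the tiers as categories, since they could reflect red-cell maturity as well as number. Before sorting again, you could pilot a Ter119 exclusion gate and see whether the positive fraction falls.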